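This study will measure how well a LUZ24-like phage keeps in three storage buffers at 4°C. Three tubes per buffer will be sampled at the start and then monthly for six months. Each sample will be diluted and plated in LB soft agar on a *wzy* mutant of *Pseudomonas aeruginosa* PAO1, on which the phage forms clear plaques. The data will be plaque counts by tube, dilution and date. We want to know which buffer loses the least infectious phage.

**Choice of medium.** LB can be a poor choice when phages of this group are used to select resistant mutants of the PAO1 parent. Some kill it too weakly in LB, although they clear it and select Psl receptor mutants in acetate minimal medium. Laboratories differ in what they see, so such selections call for a killing check in both media against phage-free controls. This study needs only countable plaques, and its *wzy* host gives clear ones in LB. The standard assay is therefore suitable.

**Procedure and analysis.**

1. On each sampling day, we will grow the host in LB from the same frozen stock to the same optical density.
2. We will make tenfold dilutions from each tube, mix 100 µL of each chosen dilution with host cells and soft agar, and pour duplicate plates. A phage-free lawn will accompany every session.
3. After overnight incubation at 37°C, we will confirm that the control lawn is even and the plaques are clear, then count plates bearing about 30–300 plaques.
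4. Titre in PFU/mL will be the mean count divided by the product of the plated volume in millilitres and the dilution, written as a fraction such as 10⁻⁶. Samples with no plaques even when undiluted will be reported as below the detection limit.
5. Loss for each tube will be log₁₀ of its starting titre minus log₁₀ of its current titre. Tubes will be the replicates, since duplicate plates only repeat a measurement.
6. We will plot loss against time and compare six-month losses by one-way analysis of variance, reporting differences between buffers with 95% confidence intervals.

**Decision.** All titrations will use the *wzy* host on LB. We will adopt the buffer with the smallest loss, or the simplest one among any that cannot be distinguished.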